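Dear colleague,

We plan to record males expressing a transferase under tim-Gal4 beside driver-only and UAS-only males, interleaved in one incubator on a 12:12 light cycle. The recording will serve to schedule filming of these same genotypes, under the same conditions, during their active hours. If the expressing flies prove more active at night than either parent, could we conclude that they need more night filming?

Hello,

Uneven lighting or temperature would be most people's concern, but interleaving covers it.

Your comparison sets a whole expressed protein against none, which misleads when the difference is assigned to one particular feature. In malaria parasites, for example, a candidate activating domain can be credited with gene expression that its DNA-binding partner produces unaided. With tim-Gal4, unrelated proteins can likewise shift day/night activity, so your shift may well owe nothing to the transferase's function.

But that error needs a claim about cause, and you are drawing up a timetable. These flies really would be moving more at night, whichever property of the protein made them do it. So yes, keep your three genotypes, plot hourly activity over five days, and book the camera for each genotype's peaks.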